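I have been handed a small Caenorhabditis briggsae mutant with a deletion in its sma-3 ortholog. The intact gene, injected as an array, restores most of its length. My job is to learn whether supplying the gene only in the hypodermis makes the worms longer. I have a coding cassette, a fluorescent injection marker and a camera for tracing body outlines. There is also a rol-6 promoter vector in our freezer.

I should build the hypodermal construct with elt-3 first. The freezer vector would save cloning, but in C. elegans the collagen promoters rol-6 and dpy-7 can be active in hypodermis and still give no Smad rescue alone. Their cycling with the molts may leave too little Smad when growth needs it, though that is untested.

I will inject the elt-3 construct alone, the pharyngeal constructs (myo-2 plus marg-1) alone, and all three together. If the full mix beats the pharyngeal pair, that suggests a hypodermal contribution even if elt-3 alone does nothing.

For several lines per mix, I will pick fluorescent larvae and measure synchronized adults, repeating once all are laying, because faster maturation exaggerates early rescue. Each line's percentage gain is 100 × (transgenic mean / non-transgenic sibling mean − 1). My benchmark will be the same cassette under its native promoter, and elt-3 may reach only half of that or less.

Results differ among labs even in C. elegans, so I will confirm each promoter's expression in C. briggsae and run rol-6 alongside to check the ranking.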